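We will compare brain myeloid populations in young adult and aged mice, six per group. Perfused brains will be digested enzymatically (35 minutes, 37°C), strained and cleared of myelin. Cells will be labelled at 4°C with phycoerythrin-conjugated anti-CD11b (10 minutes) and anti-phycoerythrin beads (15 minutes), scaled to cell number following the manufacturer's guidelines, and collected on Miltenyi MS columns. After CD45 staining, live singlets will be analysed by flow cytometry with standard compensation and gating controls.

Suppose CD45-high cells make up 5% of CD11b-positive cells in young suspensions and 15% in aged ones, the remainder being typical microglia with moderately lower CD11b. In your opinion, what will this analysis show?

Your cytometer sees what the column retains, so the main question is whether it retains both populations equally. CD45-high cells carry more CD11b and could be captured preferentially, and that bias would not cancel exactly between groups with different starting compositions. However, microglia with moderately lower CD11b are still strongly positive. With indirect bead labelling scaled to cell number, both populations should be comfortably above the retention threshold, beyond which extra beads add little.

As a rough illustration, recovering 95% of CD45-high cells and 85% of microglia would turn 5% and 15% into about 5.6% and 16.5%. You would have to lose half the microglia selectively to reach about 10% and 26%. That is unlikely with this labelling, and even then the age difference would remain clear.

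The other difference between your groups is that aged microglia are more autofluorescent and can express somewhat more CD45, which could push some across a gate drawn on young cells. Typical microglia nevertheless remain several times dimmer than CD45-high leukocytes, so with a bright CD45 conjugate and the populations viewed against CD11b, this should affect only the boundary. Any selective losses during digestion or myelin removal are already included in the suspension percentages you have supposed.

I expect your analysis to show close to 5% CD45-high cells in young mice and 15% in aged mice, roughly a threefold increase, with CD45-low or intermediate microglia making up the remaining 95% and 85%. The enrichment should preserve those proportions well.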